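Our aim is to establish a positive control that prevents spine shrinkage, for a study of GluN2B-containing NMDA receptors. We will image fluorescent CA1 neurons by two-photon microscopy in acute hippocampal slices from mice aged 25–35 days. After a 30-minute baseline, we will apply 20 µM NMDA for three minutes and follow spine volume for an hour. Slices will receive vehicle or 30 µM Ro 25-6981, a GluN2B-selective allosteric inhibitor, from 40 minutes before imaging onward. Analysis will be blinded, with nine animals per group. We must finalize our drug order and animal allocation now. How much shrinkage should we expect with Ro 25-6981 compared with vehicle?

Ro 25-6981 will serve as a positive control only if it suppresses the signal that makes spines shrink. Access should be adequate, since it has seventy minutes to penetrate before NMDA arrives, at a concentration far above its affinity for GluN2B. Selectivity is less secure at 30 µM, but that would mainly complicate assigning an effect to one subunit, rather than prevent its use as a blocker.

Incomplete inhibition matters more. At this age, CA1 neurons express plenty of GluN2A, and receptors containing both subunits are only partly inhibited by this drug class. Bath NMDA reaches receptors across the cell, so appreciable calcium entry should remain. Because modest, sustained calcium elevations favour depression and shrinkage, reducing the current could leave us well within the range that shrinks spines.

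Even the inhibited receptors are not necessarily silent. Ro 25-6981 binds the amino-terminal domain and reduces channel opening while leaving the glutamate site available. NMDA receptors can drive shrinkage through agonist binding without ion flow, so that route may survive. Moreover, inhibitors of this class increase apparent agonist affinity. Since 20 µM NMDA is below saturation, higher affinity means more occupied receptors, each passing less current. That combination could strengthen the very signal we want to remove. A competitive antagonist at the glutamate site avoids this difficulty because it reduces occupancy and current together.

Our forecast is therefore about as much shrinkage as with vehicle, and possibly more. We are fairly confident that the risk of failed blockade makes Ro 25-6981 a poor positive control, less sure about enhancement, and unable to justify a percentage. We should order D-AP5, use it at 50 µM on the same schedule, and assign the nine positive-control animals to it, keeping nine for vehicle. As one precaution, we should confirm in a spare slice that it suppresses the response to our NMDA pulse. This will test whether shrinkage can be prevented, leaving GluN2B dependence as a separate experimental question.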